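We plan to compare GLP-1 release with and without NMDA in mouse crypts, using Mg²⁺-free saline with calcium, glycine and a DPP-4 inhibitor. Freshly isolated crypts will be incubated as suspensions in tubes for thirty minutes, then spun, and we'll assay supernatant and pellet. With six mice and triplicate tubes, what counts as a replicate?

Enzymatic clipping of GLP-1 is the usual concern, but your DPP-4 inhibitor covers that.

Your plan also resembles those in which a change of liquid loosens an attached sample, so that part goes uncounted. Established crypt cultures can lift rapidly in Mg²⁺-free saline, probably because their integrins lose hold of the matrix, and the depleted lysate inflates percentage secretion. That error requires a measurement that depends on crypts staying stuck. Yours are suspended from the outset and collected by spinning.

Go ahead with your buffer, and treat the mouse as the replicate. Split each preparation between vehicle and NMDA, calculate 100 × supernatant / (supernatant + pellet) from hormone amounts, and average the triplicates. Then analyse the six pairs, reporting the mean difference and its confidence interval.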